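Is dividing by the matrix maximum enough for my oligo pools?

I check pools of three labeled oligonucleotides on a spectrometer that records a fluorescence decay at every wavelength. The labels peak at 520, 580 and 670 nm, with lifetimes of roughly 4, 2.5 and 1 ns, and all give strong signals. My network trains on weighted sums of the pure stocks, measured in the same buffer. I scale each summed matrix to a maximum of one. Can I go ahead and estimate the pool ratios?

Yes. A single scale factor causes trouble when spectra nearly coincide, because a network trained on sums can depend on tiny spectral differences that real mixtures fail to reproduce. That is when you would equalize the channel heights and discard dim channels.

Your peaks are at least 60 nm apart, so the band heights are strong evidence of composition, and equalizing them would waste it. Sum the references per unit concentration at matched exposure, divide every training and sample matrix by its own maximum, and confirm accuracy with a few known pools as usual.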